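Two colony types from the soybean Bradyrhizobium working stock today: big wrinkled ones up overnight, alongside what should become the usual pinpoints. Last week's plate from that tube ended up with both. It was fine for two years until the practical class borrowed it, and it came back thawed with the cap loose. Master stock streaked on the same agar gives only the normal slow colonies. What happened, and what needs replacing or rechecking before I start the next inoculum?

The working tube almost certainly became contaminated during the class loan. Big wrinkled colonies overnight suggest a Bacillus, whereas Bradyrhizobium takes about five to seven days. Two mixed plates from that tube and a clean master on the same agar clear both the medium and the master.

1. Autoclave the working tube and its plates. Rescue isn't worthwhile with a good master available.
2. Discard cultures and inoculum made from it since the loan, and flag any experiments that used them.
3. Replace opened media, glycerol and tips shared with the class. Clean the box and work area with fresh 10% household bleach, because ethanol won't kill spores.
4. Restreak from the master plate onto yeast mannitol agar with Congo red, and incubate at 28 °C for seven to ten days. Expect uniform colonies that take up little dye.
5. Grow a broth from that plate and freeze single-use aliquots in 20% glycerol at minus 80 °C. Give future classes their own.
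6. Check the new stock and the inoculum on nutrient or tryptic soy agar. Obvious growth within two days, large Gram-positive rods in a smear, or a lightly inoculated broth turning cloudy overnight means you should reject the batch.

Allow two to three weeks. If that is too long, start the inoculum directly from the clean master plate and run the checks alongside it.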